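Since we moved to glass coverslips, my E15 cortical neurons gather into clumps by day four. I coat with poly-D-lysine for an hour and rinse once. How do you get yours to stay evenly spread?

Clumping after a move to glass usually means the coating isn't holding, so I would acid-clean the coverslips and coat for longer. Soak them in 1 M HCl at 50 to 60°C for at least four hours, rinse thoroughly in water, sterilize in ethanol and let them dry.

Coat overnight with 0.1 mg/mL high molecular weight poly-D-lysine in 0.1 M borate buffer, pH 8.5, making sure the coverslips don't float. Then wash three times in sterile water, five minutes each, because a single rinse can leave free polylysine, which is toxic. For extra help with attachment, add 5 µg/mL laminin for two hours at 37°C and don't let it dry.

Plate a well-dissociated suspension at about 50,000 cells per square centimeter. Slide the plate back and forth to distribute them, since swirling collects cells in the middle, and feed with gentle half changes.

Check an hour after plating. Clumps already present point to incomplete dissociation, which DNase and a 40 µm strainer should fix. If cells start evenly and gather later, while a coated plastic well from the same prep stays even, the glass is still the problem. In that case, try German glass coverslips or coat with 0.05 to 0.1% polyethyleneimine, rinsed very well.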